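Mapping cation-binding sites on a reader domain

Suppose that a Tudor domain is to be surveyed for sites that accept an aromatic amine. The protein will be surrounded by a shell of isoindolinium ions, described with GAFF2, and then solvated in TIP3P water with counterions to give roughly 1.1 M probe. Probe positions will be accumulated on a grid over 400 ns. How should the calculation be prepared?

The important detail is the shell of concentrated aromatic cations. Although like charges might be expected to scatter, isoindolinium started this way at about 1 M in GAFF2/TIP3P mixes unevenly, probably through π-stacking. The nominal concentration is then a poor reference for the grid.

Begin with about 20 ns of randomly dispersed probe and counterions in water alone, at the working concentration. Inspect ring-centre radial distribution functions, cluster sizes and interplanar angles. Persistent parallel rings point to stacking. A probe that stays mixed needs only a dispersed start in the protein box.

For persistent clusters of any geometry, the first remedy to try is an uncharged Lennard-Jones dummy at the aromatic ring centre. Use Rmin = 12 Å (6 Å as Amber's Rmin/2) and ε = 0.0001 kcal/mol, with interactions with other atom types set to zero. Isoindolinium so equipped distributes evenly. Confirm the dummy's contribution by repeating the water run with nothing else altered.

Finally, add the protein, check that probes still enter its pocket, and collect the grid once the equilibrated bulk is uniform.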